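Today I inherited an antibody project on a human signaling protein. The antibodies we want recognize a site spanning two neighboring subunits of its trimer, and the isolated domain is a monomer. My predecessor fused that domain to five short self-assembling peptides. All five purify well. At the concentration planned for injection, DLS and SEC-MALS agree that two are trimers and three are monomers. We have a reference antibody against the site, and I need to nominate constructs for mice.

My first thought is to take the trimers. Is there any reason to hesitate? If I simply wanted more antibody against a surface present on each chain, there would be. Fusions that look monomeric can still be strongly immunogenic, and I would keep some in the experiment.

But our site spans two subunits. It exists only when the chains come together correctly, so assembly is part of making the antigen itself. High titers against separate chains would not meet our goal. Sizing is a proper requirement here, and I will use it in the ordinary way.

First, I will confirm purity, yield and freedom from precipitation for the two trimers, and shelve the three monomers.

Second, I will collect the trimer peaks and rerun them after dilution and storage. I want the measured mass to stay near three times the chain mass.

Third, I will test binding to the reference antibody, using the isolated domain as a negative control. A peptide could hold three domains together without forming their native interface, so the correct mass alone is insufficient.

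Fourth, I will nominate both trimers if they pass. Should there be room for only one and the data be otherwise equal, I will take the smaller or better shielded scaffold to limit antibodies against it.

Fifth, I will include the unfused domain with the same boundaries, dose and adjuvant. I will measure antigen titers, neutralization of signaling and anti-scaffold titers, and use competition with the reference antibody to see whether the sera reach the intended region.

I see no reason to spend chip time or imaging animals on the monomers. Lingering in a lymph node would not show that they present our site.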